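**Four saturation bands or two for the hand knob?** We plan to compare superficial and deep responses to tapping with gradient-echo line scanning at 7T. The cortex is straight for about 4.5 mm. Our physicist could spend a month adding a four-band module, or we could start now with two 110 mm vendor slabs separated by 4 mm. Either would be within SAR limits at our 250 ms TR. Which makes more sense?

**Best answer:** Heating is the usual objection to extra pulses at 7T, but both options fit your limits.

What decides it is the mismatch of scale between the part you keep and the parts you remove. Edge blur grows with the size of a selection, and blur that is trivial beside 110 mm can overwhelm a 4 mm opening. The two-slab line would take in the bends of the knob, where the layers no longer align with your readout. A true difference between superficial and deep responses could vanish.

Spend the month. Vendor slabs leave about 7–9 mm at that spacing on some scanners, and elsewhere reach it only when overlapped. Meanwhile, you can establish your own limit with phase-encoded images, lowering the gap from +4 mm and trying negative values only while the centre stays usable. Expect a practical floor of 6–9 mm, since narrowing dims the line itself.

For about 4 mm, ask for two sharp inner bands (15 mm, time-bandwidth product 19) spaced 3 mm apart, and two 120 mm outer bands set back from the line. Use root flipping to limit peak power, and verify the profile every session.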